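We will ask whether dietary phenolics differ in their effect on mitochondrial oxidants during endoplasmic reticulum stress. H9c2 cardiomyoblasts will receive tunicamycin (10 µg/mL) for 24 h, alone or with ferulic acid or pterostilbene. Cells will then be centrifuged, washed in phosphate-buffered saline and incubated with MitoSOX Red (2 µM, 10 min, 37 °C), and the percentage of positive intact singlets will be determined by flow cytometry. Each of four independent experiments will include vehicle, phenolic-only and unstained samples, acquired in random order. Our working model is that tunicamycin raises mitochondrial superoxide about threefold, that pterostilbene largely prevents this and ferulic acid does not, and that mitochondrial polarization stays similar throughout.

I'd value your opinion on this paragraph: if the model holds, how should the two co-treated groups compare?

The comparison depends on MitoSOX fluorescence tracking superoxide similarly in both groups. Because the probe accumulates according to membrane potential, a compound that depolarized mitochondria could pass for an antioxidant. Your model holds polarization similar, though, and 2 µM for ten minutes is modest loading, so differences in uptake are unlikely to drive the result.

I also considered whether the assay is sensitive enough. To hide the effect, background would have to swamp a threefold change in superoxide. The fluorescence increase may be smaller than threefold, but flow cytometry should readily resolve it, and your unstained and tunicamycin-only samples will show the available range. Washing removes much of the phenolic, which could weaken protection that relies purely on direct scavenging, but changes built up over 24 hours are unlikely to reverse during a prompt wash and short stain.

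If your model holds, the tunicamycin plus pterostilbene group should have clearly fewer MitoSOX-positive cells than the tunicamycin plus ferulic acid group. Pterostilbene should bring the percentage close to vehicle, while ferulic acid should leave it close to tunicamycin alone. The percentages need not differ threefold, because they depend on where the gate cuts the distributions, so use one gate per experiment and report median fluorescence alongside them. I would add the phenolic concentrations and the cell detachment step to the paragraph, but the design supports the comparison you want.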